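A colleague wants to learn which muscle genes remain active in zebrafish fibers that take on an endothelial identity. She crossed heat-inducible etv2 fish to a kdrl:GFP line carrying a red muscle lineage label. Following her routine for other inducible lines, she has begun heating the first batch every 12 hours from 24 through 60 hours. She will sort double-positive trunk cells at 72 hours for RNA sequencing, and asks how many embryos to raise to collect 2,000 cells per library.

The embryo number depends on the yield per embryo, and on this schedule that yield will probably be close to zero. Etv2 does its normal job in a short burst. One induction leaves plenty of ectopic kdrl:GFP, but four at this spacing remove essentially all of it. The protein fades in about eight hours, yet the transcript outlasts the interval, so her routine approximates constant exposure. Raising more fish would only supply rare cells from sick embryos.

She should revise the work in this order.

1. Switch production to a single 30-minute shock at 38.5°C at 24 hours. This is the decisive change. Fast muscle stops responding at around 30 hours, so the later shocks cannot enlist more fibers.

2. Before booking the sorter, pilot one, two and four shocks in one clutch, all begun at 24 hours and examined at 72. Include heated noncarriers for each schedule. The warning rests on qualitative evidence at one spacing, and her line may differ in strength.

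3. Inspect hearts and intersomitic vessels as well as muscle. Edema and lost vessel signal confined to carriers implicate Etv2. Cell tracking, apoptosis staining and a later look will help distinguish death from delay. The batch already under way can be used for these checks.

4. Do a trial sort from singly shocked embryos. Divide the live double-positive cells recovered by the number of embryos used to get the yield, y. She then needs 2,000/y embryos per library, divided again by the fraction of the clutch carrying all the transgenes.

5. Check perfusion in intact siblings. Most fibers that turn green never join a functioning vessel, so she should describe the libraries as coming from reporter-positive cells of muscle origin. Otherwise, muscle transcripts from partly converted or reverting cells could be mistaken for a lasting feature of converted endothelium.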